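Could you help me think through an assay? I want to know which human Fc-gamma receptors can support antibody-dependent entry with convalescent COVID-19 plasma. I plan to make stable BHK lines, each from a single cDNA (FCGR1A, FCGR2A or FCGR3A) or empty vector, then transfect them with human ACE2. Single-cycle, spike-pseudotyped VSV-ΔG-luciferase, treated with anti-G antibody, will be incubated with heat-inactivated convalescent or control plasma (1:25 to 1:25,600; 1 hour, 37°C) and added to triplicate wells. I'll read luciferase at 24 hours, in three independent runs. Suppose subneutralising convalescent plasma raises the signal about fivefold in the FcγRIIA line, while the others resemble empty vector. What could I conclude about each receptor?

The detail that stands out is that each line gets a single cDNA. FcγRIIA carries its own signalling motif and works as one chain. FcγRI and FcγRIIIA normally pair with the FcR common γ chain, encoded by FCER1G, which BHK fibroblasts are not expected to supply.

That matters here, because the two receptors that need a partner are exactly the two that would score negative. Without the γ chain or CD3ζ, FcγRIIIA is largely retained inside the cell and degraded. FcγRI can reach the surface and bind IgG in some transfected cells, but its expression may be reduced and it lacks its normal signalling. You could therefore get this pattern even if all three support entry in immune cells. Drug selection would not guarantee functional receptor, and every replicate would share the defect.

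You could conclude that FcγRIIA supports antibody-enhanced pseudovirus entry in these cells, provided control plasma gives no such rise. Comparing each line with its own no-plasma wells will help account for differences in ACE2 transfection. Since all the lines receive ACE2, the conclusion applies to entry with ACE2 present, and it does not establish enhanced disease in patients.

For FcγRI and FcγRIIIA, the question would remain open. The FcγRIIIA negative would be essentially uninformative, and the FcγRI negative would at most describe the α chain alone.

I would build those two lines with FCER1G coexpressed and add a γ-chain-only control. Confirm surface CD64, CD32 and CD16 and comparable ACE2 by flow cytometry, check that each receptor line binds IgG immune complexes, and then run the same plasma titration. If the two reconstituted receptors still give no enhancement while FcγRIIA does, you will have a meaningful negative for this system.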